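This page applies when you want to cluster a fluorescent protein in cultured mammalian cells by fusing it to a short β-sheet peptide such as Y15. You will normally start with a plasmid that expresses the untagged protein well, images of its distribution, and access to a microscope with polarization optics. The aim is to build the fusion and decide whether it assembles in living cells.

Images and anisotropy report different things. Anisotropy falls when neighboring fluorophores exchange energy, even in tiny clusters, whereas puncta require much larger structures. Tag position affects whether assembly happens, and the cargo affects whether you see it.

1. Build start, tag, short glycine linker, protein, stop. This choice matters most, because simply appending the tag before the stop codon can give weak assembly.
2. If the tag must follow the protein, build protein, linker, tag, HA, stop. Keep HA even if you never stain for it, since it can decide whether the fusion works.
3. Retain all fifteen residues of Y15, because shorter versions need high expression or stay diffuse.
4. For robust granules, use a tagged tetramer as a scaffold for tagged monomeric clients. Puncta appear to need cargo oligomerization. Weakly dimeric superfolder GFP (sfGFP) also forms them, mostly in the nucleus, so add an export signal for cytosolic work.
5. Include untagged protein and a tag with a central proline, which disrupts the β-strand. These define the unassembled baseline.
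6. Subtract untransfected-cell background from the parallel and perpendicular intensities, since it distorts their ratio. Calculate r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), with G correcting detector bias. Expect a working sfGFP fusion to roughly halve r.
7. Read r beside the images. Diffuse signal with low r suggests clusters too small to resolve. Diffuse signal with unchanged r suggests failure, so check tag position and expression first.
8. Pellet lysates or co-precipitate two differently labeled fusions for independent confirmation.
9. For any new cargo or tag, compare both layouts with the tail-free version at matched expression. Support for the placement rule is narrow, its mechanism is unknown, and other tails may not replace HA.

These assemblies are solid-like, so do not use them as reversible reporters or models of liquid condensates.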